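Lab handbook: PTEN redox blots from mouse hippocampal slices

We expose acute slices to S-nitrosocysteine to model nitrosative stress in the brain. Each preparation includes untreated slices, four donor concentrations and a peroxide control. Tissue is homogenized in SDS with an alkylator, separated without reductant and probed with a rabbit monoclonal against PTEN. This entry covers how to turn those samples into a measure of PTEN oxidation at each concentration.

Report how much of the reduced band is lost, and show that DTT brings it back. S-nitrosocysteine can convert PTEN into a form that a monoclonal barely recognizes. That protein is missing from both the top and bottom of oxidized/(oxidized + reduced), so heavily oxidized tissue can score low even when the peroxide control works.

1. Remove excess alkylator, which would otherwise consume the DTT.
2. Divide every homogenate, including the untreated one, into three tubes, so that comparisons use identical material.
3. Add vehicle, 20 mM ascorbate or 20 mM DTT, and leave for 30 minutes at 25°C. Keep the tubes dark because light breaks down S-nitrosothiols.
4. Add non-reducing sample buffer containing 100 mM maleimide to cap free thiols. Load matched aliquots on one gel so that they share a transfer.
5. Divide each reduced band by its lane's total-protein stain, giving R for vehicle and T for DTT. **Never normalize to summed PTEN bands**, because that sum shrinks with oxidation and hides the effect.
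6. Plot **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**. This does not require the antibody to see oxidized protein.
7. Check that T is level across concentrations. A decline points to degradation, cell loss, irreversible oxidation or incomplete reduction. With full recovery, 100 × (1 − R/T) estimates percent reversible oxidation, including the basal amount.
8. Compare the reductants, since DTT reverses both disulfides and S-nitrosothiols. Recovery with DTT alone supports a disulfide, while recovery with ascorbate suggests an S-nitrosothiol. Verify the ascorbate on a known S-nitrosothiol.

The evidence for this signal loss is limited to one antibody in rat smooth muscle cells, and the formulas are not calibrated to absolute occupancy. Test each antibody and oxidant pairing in slices. The ratio remains usable if both bands resolve and add up to the DTT signal at every concentration.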